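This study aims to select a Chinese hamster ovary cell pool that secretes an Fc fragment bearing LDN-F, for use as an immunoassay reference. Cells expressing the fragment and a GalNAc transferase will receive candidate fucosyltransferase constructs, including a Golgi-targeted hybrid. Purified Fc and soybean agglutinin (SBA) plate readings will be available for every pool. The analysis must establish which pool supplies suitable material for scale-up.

Selection will rest on glycan spectra, with SBA serving as the first screen. SBA needs exposed GalNAc and cannot tell a masked residue from an absent one. On kappa-5 transiently expressed in wild-type Nicotiana benthamiana, a hybrid fucosyltransferase can abolish binding while giving limited LDN-F and substantial fucosylated terminal GlcNAc. The cause is unsettled, and we will treat the same outcome as a possibility in hamster cells.

1. We will include Schistosoma mansoni FucTD and FucTE among the candidates. They give mostly LDN-F without detectable side product in that plant system, but need confirming in ours. A pool without added fucosyltransferase will accompany every assay.

2. Plates coated with 10 µg/mL protein will be probed with 5 µg/mL SBA, after checking that the control binds well under these conditions. Pools that lose binding will be blotted with anti-LDN-F antibody 290-2E6. A band establishes that some LDN-F is present, but does not exclude a mixture.

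3. Glycans will be released from each shortlisted Fc preparation and labelled with anthranilic acid. Negative-ion MALDI-TOF spectra will be acquired before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase treatment, which helps distinguish some structures of equal mass.

4. We will search for LDN-F and for digestion-resistant fucosylated GlcNAc, which is 203 Da lighter. The plant values, m/z 1860 and 1657 respectively, include core xylose and fucose. Hamster cells do not add core xylose, so we will calculate the pairs for their own glycans.

If neither product is found, we will check Fc loading and transferase activity. A pool with a substantial lighter peak will be reported as a mixture, however low its SBA reading, and any replacement will be measured in the same way. A pool with dominant LDN-F and no lighter peak will advance to scale-up, with later batches monitored by lectin and blot.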